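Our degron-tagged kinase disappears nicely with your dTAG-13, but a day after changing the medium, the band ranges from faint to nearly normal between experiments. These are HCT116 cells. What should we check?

My best bet is variable dTAG-13 carryover. It is hydrophobic, lingers in cells and on plastic, and acts catalytically, so a little residue keeps removing new kinase. Titrate to the lowest dose and shortest exposure that clear the band, trying 10, 50 and 100 nM for two to four hours. Then wash three times for five minutes in warm medium containing serum, replate into fresh dishes, and change the medium again two hours later.

Next, check confluence. Recovery requires new synthesis, and HCT116 cells quickly become crowded and exhaust their medium. Seed by count so they remain below about 80% at harvest. Also make sure the blot isn't adding variation, by normalizing to total protein and a matched, washed DMSO control on the same gel.

To separate these, compare your usual medium change with the thorough washout at two densities, harvesting at 0, 8, 24 and 48 hours. Transfer some of the 24 hour medium onto untreated tagged cells for four hours. If their kinase drops, you have carryover, although a negative result doesn't exclude compound retained inside cells.

If washing isn't enough, add an excess of a ligand that binds the tag without degrading it, such as dTAG-13-NEG, during recovery. If recovery becomes consistent but stays low, the kinase is probably just made slowly, so allow 48 to 72 hours.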